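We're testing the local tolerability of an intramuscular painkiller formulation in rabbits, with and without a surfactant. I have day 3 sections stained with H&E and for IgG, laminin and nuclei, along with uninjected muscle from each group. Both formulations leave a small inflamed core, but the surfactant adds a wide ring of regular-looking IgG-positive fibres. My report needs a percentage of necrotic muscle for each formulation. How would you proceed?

I would keep the ring separate from the core. A surfactant might let IgG into fibres without killing them, so pooling the two could make that formulation look far more destructive than it is.

Have someone score coded, whole-section images, using each group's uninjected tissue to define background and usual fibre size. A stained fibre goes under "leaky" if its size and shape are normal, its nuclei are peripheral and no infiltrate surrounds it. It goes under "necrotic" if inflammatory cells encircle or enter it, often with shrinkage or distortion. Convert both counts to percentages of all fibres for each rabbit. Also list regenerating and unclear fibres, core area and necrotic density within the core.

Then add animals at about day 6, because the case for survival comes from a little mouse evidence and may not transfer. If the ring lived, expect full-sized, unstained fibres with peripheral nuclei. If it died, expect small replacements with central nuclei and embryonic myosin. Until you know, report the ring as increased permeability with its fate unresolved.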